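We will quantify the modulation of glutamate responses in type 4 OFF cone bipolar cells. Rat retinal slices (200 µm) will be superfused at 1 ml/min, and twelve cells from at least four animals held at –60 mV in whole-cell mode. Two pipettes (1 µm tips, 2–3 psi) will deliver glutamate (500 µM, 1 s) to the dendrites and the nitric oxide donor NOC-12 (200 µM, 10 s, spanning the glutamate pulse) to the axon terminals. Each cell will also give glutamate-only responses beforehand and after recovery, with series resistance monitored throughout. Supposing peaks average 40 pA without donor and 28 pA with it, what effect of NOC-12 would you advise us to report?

The signal begins as glutamate leaving a pipette in the outer plexiform layer. Some reaches the dendritic receptors, while the rest is taken up or carried away by the bath. Those losses are common to both conditions unless the second puff changes them, either by displacing glutamate or by moving the cell. To explain the result, it would have to remove nearly a third of the response. A 1 µm tip at 2–3 psi produces a small flow that falls off steeply with distance, and it is aimed at terminals tens of micrometres away, across the inner nuclear layer. An artefact of that size is unlikely, especially with steady holding current and series resistance. A vehicle puff would confirm this directly.

Bound glutamate then opens channels and desensitises receptors, and the current passes through the soma to the electrode. Cumulative desensitisation, rundown or worsening access could each shrink it, but recovery after the donor and the resistance monitoring address these. At 40 pA, even an illustrative 25 MΩ gives only a 1 mV error. Taking the peak leaves the later current out of the final number, so the percentage need not apply to total charge.

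The donor has its own losses. NOC-12 decomposes slowly, so most washes away intact, and the released NO diffuses and is consumed. The cell therefore sees far less than 200 µM NO, which affects how the dose is described but leaves the measured change intact.

Provided responses recover, the advisable report is that NOC-12, puffed at the axon terminals at a pipette concentration of 200 µM, reversibly reduced the peak glutamate-evoked current at –60 mV by about 30%, from 40 to 28 pA. The 12 pA difference should be accompanied by the within-cell changes and the recovery values.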